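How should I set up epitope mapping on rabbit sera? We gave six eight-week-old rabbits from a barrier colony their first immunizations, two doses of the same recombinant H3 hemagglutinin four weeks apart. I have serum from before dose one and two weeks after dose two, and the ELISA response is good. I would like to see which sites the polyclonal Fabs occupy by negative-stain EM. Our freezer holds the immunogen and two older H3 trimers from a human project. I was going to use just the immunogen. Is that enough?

Best answer: Yes, go ahead with the immunogen.

Older strains earn their microscope time when subjects have met related antigens before. A vaccine can then recall memory B cells through weak, multivalent binding, and the resulting Fabs may stay attached only to something resembling the strain that primed them. Your barrier-raised rabbits have met just one hemagglutinin, and both doses contained it. They have no memory of an earlier strain to recall, so the standard workflow applies.

1. Purify IgG from both bleeds of each rabbit and digest it with papain. The first bleed serves as your control for background binding.

2. Mix about 500 µg of each Fab/Fc digest with 10 µg of the immunogen trimer. Leave the mixtures at room temperature for 16–20 hours.

3. Separate the complexes from free Fab by size exclusion, then stain them promptly at about 20 µg/mL. Keep this delay the same for every sample, since Fabs that come off after separation are largely not replaced.

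4. Collect 100,000–400,000 particles for each complex. Use side views to estimate occupancy, and run three-dimensional classification to tell neighboring epitopes apart.

5. Compare the two bleeds within each animal. Sites that appear in the second bleed are the ones you can attribute to immunization.

When you write this up, avoid presenting particle counts as titers, because they depend on how tightly the antibodies bind as well as how plentiful they are. Rare or weak antibodies can escape any such map, so describe an empty site as undetected. Neither caution calls for additional antigens in your experiment, and the two older trimers can stay in the freezer.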